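Finding most genes of a bile acid conversion pathway in stool from a short bowel patient, one might hastily declare the pathway present. Its products can nevertheless be nearly absent, probably because other bacteria carry similar genes.

Likewise, a PCR peak of the right size need not be the diatom Pseudo-nitzschia. In Arctic water, its primers also amplify another genus and inflate the species count. Both identifiers admit outsiders when used in unfamiliar communities.

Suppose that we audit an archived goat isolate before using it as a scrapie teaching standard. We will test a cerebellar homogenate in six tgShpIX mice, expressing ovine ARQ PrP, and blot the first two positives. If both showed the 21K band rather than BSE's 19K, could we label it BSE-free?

No. Like those genes and peaks, 21K could have a second source, so the label could conceal BSE. Reference goat BSE does give occasional 21K brains in this line, although another line with identical PrP gives only 19K. Scrapie can also give 19K, so neither size settles identity.

1. Test one homogenate in ARQ, VRQ and bovine PrP mice, with both references.
2. Blot every positive brain separately.
3. Calculate efficiency as fraction positive times a score that declines with survival time.
4. Flag BSE when VRQ efficiency is below both others.
5. Exclude BSE only when profile and blots both indicate scrapie, noting that mixtures are untested.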